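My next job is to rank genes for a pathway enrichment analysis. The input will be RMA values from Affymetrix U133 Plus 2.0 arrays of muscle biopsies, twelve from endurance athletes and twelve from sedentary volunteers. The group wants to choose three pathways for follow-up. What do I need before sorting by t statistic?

My ranking will inherit any intensity-dependent skew surviving RMA. That skew is probably technical, and removing it can substantially change which genes score well. I'll plot log2 difference (M) against average (A), between groups and for each array against the across-array trimmed mean.

If there's curvature, I'll pick one common set of about 5,000 probe sets with the steadiest ranks, fit each array's M on A by lowess using those, and subtract its curve from all its values. I'll then rank from the corrected matrix, keeping plain RMA only if the trends are level.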